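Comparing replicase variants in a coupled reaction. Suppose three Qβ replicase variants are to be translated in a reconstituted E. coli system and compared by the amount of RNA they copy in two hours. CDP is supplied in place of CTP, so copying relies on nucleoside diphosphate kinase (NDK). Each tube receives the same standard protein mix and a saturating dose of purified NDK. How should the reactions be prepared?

Translation components can contribute NDK-like activity of their own, and in trigger factor it can be high and survive stringent repurification. Reactions that must depend on newly made NDK therefore call for omitting trigger factor, repurifying the other proteins and washing the ribosomes. Here, however, purified NDK is deliberately supplied at saturation. A contaminant, whether host NDK or adenylate kinase, is the same in every tube and adds nothing important to a CTP supply that is already ample. Use the standard mix, trigger factor included, and compare the variants by RNA yield as usual.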